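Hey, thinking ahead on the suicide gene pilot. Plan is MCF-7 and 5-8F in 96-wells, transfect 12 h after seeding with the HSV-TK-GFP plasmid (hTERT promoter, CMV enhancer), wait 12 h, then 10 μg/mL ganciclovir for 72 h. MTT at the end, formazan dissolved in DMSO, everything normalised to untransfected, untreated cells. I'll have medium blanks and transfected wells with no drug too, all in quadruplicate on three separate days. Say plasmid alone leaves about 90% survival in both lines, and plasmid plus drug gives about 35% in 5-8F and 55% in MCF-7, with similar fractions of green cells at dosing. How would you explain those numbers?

Against plasmid alone, your drug-treated wells retain 35/90, or about 39%, in 5-8F and 55/90, or about 61%, in MCF-7.

Could ganciclovir do that to freshly transfected cells without the kinase? Your dose is about 40 μM, whereas kinase-negative cells generally need hundreds of micromolar for substantial toxicity, and expressing cells respond at a few or less. Transfection would have to sensitise them roughly tenfold, which is unlikely when it costs only 10% of the signal. GFP-only plasmid plus drug would confirm that.

Timing matters more for comparing the lines. Expression should be well established early in the 72 hours, but damage requires DNA replication. At rough doubling times of one day for 5-8F and one and a half to two for MCF-7, they get about three cycles versus two or fewer. Your deficits equal only 1.4 and 0.7 lost doublings, so growth rate alone could explain the gap.

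I'd read this as kinase-dependent ganciclovir killing and growth arrest in both lines, stronger in 5-8F over this window. Similar green fractions argue against unequal delivery. Faster cycling is my first explanation, with more kinase per cell or better bystander transfer also possible, so the gap doesn't by itself show higher hTERT promoter activity.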